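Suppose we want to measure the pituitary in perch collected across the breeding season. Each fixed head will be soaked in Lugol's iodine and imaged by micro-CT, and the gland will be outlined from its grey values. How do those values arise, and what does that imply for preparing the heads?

At one X-ray energy, transmission through uniform material is I/I₀ = exp(−μx), where μ is the attenuation coefficient and x is thickness. Reconstruction therefore treats −ln(I/I₀) as a sum of contributions along each ray.

A laboratory beam contains many energies. Strong absorbers preferentially remove the lower ones, so that sum fails and streaks or false grey values can appear elsewhere.

Bone is the obvious absorber, but lenses also stain heavily with iodine. Anecdotally, they can cause artefacts in goldfish and bamboo sharks, probably through this beam hardening.

The remedy follows. Before staining, open each corneal margin, divide the suspensory ligament and lens muscle, and withdraw the lens, sparing the eye cup. Where eyes matter or heads are irreplaceable, first scan a stained spare before and immediately after removal at identical settings, and cut others only if the gland's image improves.

Is removal sure to work? No. It yields usable brain scans in those two fish, but perch may differ, and it has no proven advantage over higher voltage, filtration or software correction. It is cheap, so do it on expendable eyes and inspect the slices near the orbits.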